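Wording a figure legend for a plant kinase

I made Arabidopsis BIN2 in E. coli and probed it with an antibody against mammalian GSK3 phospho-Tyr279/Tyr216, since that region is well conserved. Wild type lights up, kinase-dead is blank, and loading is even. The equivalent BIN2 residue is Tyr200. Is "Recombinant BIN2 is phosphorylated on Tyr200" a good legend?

Best answer: For now, write "Wild-type but not kinase-dead BIN2 was detected, indicating tyrosine autophosphorylation; the blot does not identify the residue." Name the antibody and cite Tyr200 mapping separately.

Your dead enzyme cannot phosphorylate any of its tyrosines, so that lane would be blank whichever one the antibody recognizes. Conservation makes binding at Tyr200 plausible without excluding binding elsewhere.

To name the site, run Y200F alongside both proteins. It must lose this band yet still react with a general phosphotyrosine antibody. Otherwise, you need tandem mass spectrometry for your original legend.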